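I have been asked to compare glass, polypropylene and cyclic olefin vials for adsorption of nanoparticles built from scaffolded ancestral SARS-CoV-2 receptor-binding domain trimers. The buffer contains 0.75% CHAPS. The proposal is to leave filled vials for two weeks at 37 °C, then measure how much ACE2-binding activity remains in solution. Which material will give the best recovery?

My readout counts every loss of binding as adsorption, so I need the protein to stay folded. The published melting point of about 49 °C makes the proposal look comfortable. But at least one trimer of this kind melts at about 37 °C in 0.75% CHAPS, and its particles start losing receptor binding within a week at 35–40 °C. I could end up blaming the vials for heat damage.

I can't pin the gap on CHAPS, since method, batch or other buffer ingredients might account for it. I don't need the explanation to choose a temperature, though. These particles keep their size and binding for four weeks at either 22–27 °C or 2–8 °C. I have no such assurance for a compromise at 30 °C.

Different labs get different answers about detergents, so I'll check our material first. I'll prepare one batch in the final buffer with and without CHAPS, and record tryptophan fluorescence from 20 to 95 °C in the same run. Triton X-100 must stay out, as its fluorescence can hide the signal.

If the CHAPS curve sits lower, I'll stay beneath the point where it leaves its baseline. Reducing CHAPS is an option if solubility permits, but that could change the adsorption I want to measure. If the curve is unchanged or higher, the detergent demands no extra cooling, and I'll simply stay below the onset.

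I'll also put reference aliquots at −70 °C and compare binding against them throughout. Size alone won't do, because binding can fade weeks before aggregates appear. Measuring total protein in solution will help me separate missing protein from inactive protein. If binding per milligram holds, the temperature stays. If it drops, I'll repeat colder.

I'm changing the proposal to two weeks at 25 °C for all three materials.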